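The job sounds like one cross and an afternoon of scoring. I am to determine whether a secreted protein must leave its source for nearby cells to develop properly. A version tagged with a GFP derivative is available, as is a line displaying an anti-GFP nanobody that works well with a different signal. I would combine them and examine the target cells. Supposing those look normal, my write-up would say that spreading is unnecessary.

That sentence assumes the nanobody holds my protein, and success with another ligand doesn't establish it. In worm muscle, Morphotrap captures Wnt/EGL-20 yet doesn't visibly capture YPET-tagged EGL-17, leaving a normal phenotype where dispersal is required. A compatible tag is no guarantee, so I'll assume nothing about my pairing.

Imaging comes first, then. I'll compare my ligand on the trap tissue with and without the trap, with the known ligand alongside. A working trap will show accumulation. If I see that, I'll measure depletion in target cells at matched stage and position. Without accumulation, the phenotype tells me nothing about dispersal.

My fallback is the ligand's own receptor as a sink, since that ignores the tag, or a transmembrane tether on the endogenous ligand. For EGL-17, the sink reduces dispersal and the tether blocks it. With my protein I'd need to show that the sink depletes targets, and that the tethered form still signals on contact.

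I'll book the microscope now, and score the nanobody cross only once I have seen both accumulation and depletion.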